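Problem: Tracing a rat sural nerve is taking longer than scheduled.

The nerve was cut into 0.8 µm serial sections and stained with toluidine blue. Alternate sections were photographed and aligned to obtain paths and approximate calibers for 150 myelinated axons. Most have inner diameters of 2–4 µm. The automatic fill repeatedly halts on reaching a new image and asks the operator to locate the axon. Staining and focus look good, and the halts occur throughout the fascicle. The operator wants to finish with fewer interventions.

Likely cause: The 1.6 µm step is too long for these axons. Minor wandering, shape change or misregistration moves a narrow interior away from the seed passed forward. Halving the image count more than doubles the failure rate, leaving about a third more corrections in total. A tilt calculation can hide this because it assumes straight tubes.

Remedy: Photograph the omitted sections, realign, and trace at 0.8 µm. Thinning the series further is unlikely to help. Use grayscale images with around ten pixels across each axon, and draw circles where interiors are too small to fill.

Verification: The gain is not well established across nerves and programs. Before reimaging everything, complete one short stretch and run a fixed, representative set of axons at full, half and one-third sampling. Judge by total stops across that stretch. Forecast the remaining corrections as axons × images × the stop rate for that spacing.

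Some errors cause no halt, so also inspect for sideways jumps, sudden changes in area, and fills occupying pale pockets between neighboring sheaths.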